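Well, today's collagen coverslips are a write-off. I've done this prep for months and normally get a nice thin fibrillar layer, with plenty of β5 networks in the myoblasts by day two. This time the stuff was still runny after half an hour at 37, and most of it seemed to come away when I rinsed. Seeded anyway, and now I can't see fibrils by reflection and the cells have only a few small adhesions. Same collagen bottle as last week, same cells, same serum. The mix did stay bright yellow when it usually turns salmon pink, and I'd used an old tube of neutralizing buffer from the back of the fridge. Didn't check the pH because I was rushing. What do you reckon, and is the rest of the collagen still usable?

My bet is that the collagen never neutralized. Phenol red staying bright yellow means the mix was still acidic, and acidic collagen stays soluble at 37 °C, so it rinsed away and left no fibrils. The old buffer is the obvious suspect, especially if it relies on NaOH, which loses strength as it absorbs CO2. A missed or short addition would look the same. The poor adhesions probably just follow from the failed coating.

The collagen stock is very likely fine, since it worked last week, provided it has stayed at 4 °C without freezing and looks as usual. Discard the old buffer and any leftover mix.

To confirm, make fresh buffer and mix about 100 to 200 µl of your usual recipe on ice. Look for salmon pink and spot a little on narrow-range pH paper, aiming for 7.2 to 7.6. If it's still yellow, add 0.1 M NaOH a microlitre or two at a time, mixing well and stopping short of magenta. Put a drop on a coverslip in a humid dish at 37 °C. It should set within about 30 minutes and show fibrils by reflection.

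If it stays runny at the right pH, check the dilution and the 10x medium or salts, then give it a full hour. I'd only replace the collagen if it still fails while a borrowed stock gels with the same reagents.

Once the test works, recoat and seed fresh cells, checking one coverslip for fibrils before you seed. If you're short of time, plate a few on plain glass in serum too, since serum vitronectin supports β5 adhesions, though they won't replace your collagen condition. Keep the new buffer in small, dated, tightly capped aliquots, and treat a yellow mix as the signal to stop, because you can still rescue it while it's on ice.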